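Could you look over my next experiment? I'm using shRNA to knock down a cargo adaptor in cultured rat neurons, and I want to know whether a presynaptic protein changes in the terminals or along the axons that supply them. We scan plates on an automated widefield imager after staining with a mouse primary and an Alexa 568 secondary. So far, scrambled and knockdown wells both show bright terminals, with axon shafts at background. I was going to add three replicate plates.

Change the detection before adding plates. With control shafts at background, replication cannot reveal depletion there, and terminals may stay bright despite reduced delivery.

I would amplify as follows. Wash off the primary, postfix, rinse and reblock. Apply biotinylated anti-mouse at 1:250 overnight at 4°C and wash. Combine avidin and biotinylated peroxidase, each 1:100 in azide-free block, 20 minutes ahead, then apply for 25 minutes. Wash, develop with fluorescent tyramide at 1:50 in prewarmed amplification buffer, and stop with cold Tris-saline-Tween washes.

Begin with scrambled wells and 20 minutes of development. Vary the time and antibody dilution until shafts are plainly visible while signal is still rising, then use that setting throughout. These conditions come from whole mounts and have little validation, so compare them with your current stain.

Include wells lacking primary and wells depleted of the presynaptic protein itself, since background also grows. Read terminals from parallel Alexa wells. Describe amplified shafts only as brighter or dimmer, because tyramide neither scales linearly nor resolves individual vesicles well.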